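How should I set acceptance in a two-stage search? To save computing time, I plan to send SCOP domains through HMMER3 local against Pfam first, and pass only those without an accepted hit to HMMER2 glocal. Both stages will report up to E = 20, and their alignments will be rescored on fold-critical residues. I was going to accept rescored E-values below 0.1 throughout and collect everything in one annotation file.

Give each stage its own cutoff. Running the programs in succession still merges their hits, and HMMER3's wrong hits look more significant after this rescoring. About four-fifths of those it reports will pass 0.1, compared with about half for HMMER2. In your design, a false acceptance also stops the query from reaching stage two. Expect HMMER3 to require a cutoff around 100 to 1,000 times more stringent for an equal passing fraction.

1. Pick the error target. For an annotation file I would use wrong hits per query. Matching fractions won't match counts, since HMMER2 reports about three times as many wrong hits. On the same queries it passes more of them at 0.1, whereas HMMER3 passes more at 1e-6.
2. Select a few hundred domains of known superfamily. Run all of them through both programs with your production settings, and rescore.
3. Build a lookup from each superfamily to every Pfam model that belongs to it. Call a hit wrong if its model is absent from the query's entry.
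4. Inspect the most significant wrong hits. Some may be true homologs, and leaving them marked wrong would make you tighten too far.
5. Try a range of cutoffs for each program. One possible place to begin is 1e-6 for HMMER3 and 3.5e-4 for HMMER2, each of which admits roughly a tenth of that program's reported wrong hits.
6. At every cutoff, calculate wrong hits passing divided by wrong hits reported, wrong hits passing divided by queries searched, and the number of right hits rejected.
7. Fix HMMER3's cutoff at the most lenient value that meets your target. Then do the same for HMMER2, counting over the queries that HMMER3 would pass on.
8. Put those two values into their respective stages, run the full set, and collect the accepted hits in your annotation file.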